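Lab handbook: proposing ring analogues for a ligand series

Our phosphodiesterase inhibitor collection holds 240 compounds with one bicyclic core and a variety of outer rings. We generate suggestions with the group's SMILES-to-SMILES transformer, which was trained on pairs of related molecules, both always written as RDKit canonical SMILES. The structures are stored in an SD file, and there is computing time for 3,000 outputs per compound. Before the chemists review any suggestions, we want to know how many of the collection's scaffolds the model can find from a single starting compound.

Use ordinary canonical inputs for this job.

Input order needs special handling when a model has learned from randomised, aligned pairs. Those pairs often begin alike, so a left-to-right decoder appears to copy early atoms and edit later ones, and writing the core first helps to preserve it. Our transformer has seen only canonical strings. Reordered inputs would be unfamiliar to it and could lower recall.

1. Standardise the structures as the training data were standardised. Different conventions for salts, charges or stereochemistry can introduce tokens that the model handles poorly.
2. Write one RDKit canonical SMILES per compound, preferably with the version used in training, because canonical order can differ between versions. Accept whichever atom comes first.
3. Generate 3,000 outputs per input with the model's usual decoding settings. Hold these settings and the budget fixed, since both affect recall.
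4. Discard invalid outputs, canonicalise the rest and remove duplicates, so that each molecule counts once.
5. Extract Bemis–Murcko scaffolds from the outputs and the known compounds with the same code. This keeps rings and linkers, so a simple side-chain change does not count as a new scaffold.
6. For each input, divide the number of distinct known scaffolds recovered by the number known. Exclude that input's own scaffold from both counts, because copying deserves no credit.
7. Average these fractions over the inputs. Report pooled recovery separately, since the whole collection together can recover far more than a typical compound does.
8. Use a substructure search to record the fraction of outputs that retain the core, and pass those molecules to the chemists, as they are the ones that belong to the series.

Revisit step 2 if the group adopts a model trained on randomised, aligned pairs.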